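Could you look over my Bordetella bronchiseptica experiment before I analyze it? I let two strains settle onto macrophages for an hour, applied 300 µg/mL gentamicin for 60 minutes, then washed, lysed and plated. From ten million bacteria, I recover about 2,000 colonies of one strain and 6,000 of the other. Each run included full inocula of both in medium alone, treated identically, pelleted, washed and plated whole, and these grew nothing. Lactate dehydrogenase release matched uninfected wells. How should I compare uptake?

Keep your dose and compare the counts as usual. Recovery this low becomes misleading when bacteria outside the cells outlast the antibiotic and get scored as internalized. That is why a 30-minute treatment of this species can require about 1 mg/mL. Your medium-only samples, however, show that your conditions reproducibly kill the entire inoculum of both strains, so more drug would gain you nothing.

Calculate 100 × recovered colonies / input colonies, using each strain's measured input. Your figures give about 0.02% and 0.06%. Report the threefold difference with its variation across independent runs.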